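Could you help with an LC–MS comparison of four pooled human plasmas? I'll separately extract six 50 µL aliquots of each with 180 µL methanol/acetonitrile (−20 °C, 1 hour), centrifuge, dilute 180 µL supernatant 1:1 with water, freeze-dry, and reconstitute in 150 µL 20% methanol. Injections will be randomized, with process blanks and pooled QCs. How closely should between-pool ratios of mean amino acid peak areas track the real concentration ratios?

Cold organic precipitation is a standard preparation for plasma and serum. It relies on the analytes being small and soluble, the protein being readily precipitated, and the samples having similar salt and water contents. Human plasma pools meet those conditions. At about 78% organic solvent, free amino acids remain largely dissolved and albumin releases most of its bound tryptophan. Fixed volume losses and consistent incomplete recovery cancel in a ratio.

Comparing raw peak areas also assumes an equal, linear response in each pool. Early-eluting amino acids can be strongly suppressed by salts, and pooled QCs would not reveal differences in suppression between pools. However, only the difference matters: a false 1.5-fold ratio requires one pool to respond a third less than another. Plasma electrolytes are tightly regulated, and pooling averages out individual peculiarities, so this is unlikely if the anticoagulant is the same. A QC dilution series would reveal any compression of ratios for abundant analytes.

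Drying is another possible source of error, because the diluted extract still contains about 39% organic solvent and may melt under vacuum. Amino acids are nonvolatile, so melting matters mainly if material bumps out of the tubes. That would usually appear as scatter among the six extractions, with little consistent bias between pools.

The ratios should therefore track the real concentration ratios closely, as a rough estimate within 10–20% for well-resolved peaks in the linear range, and often better. Twofold differences should be clear, while differences near 10% would need isotope-labelled internal standards to be convincing. Free cysteine is an exception because it oxidizes readily, and weak or unresolved peaks will be less reliable. For most amino acids, the plan is sound as written.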